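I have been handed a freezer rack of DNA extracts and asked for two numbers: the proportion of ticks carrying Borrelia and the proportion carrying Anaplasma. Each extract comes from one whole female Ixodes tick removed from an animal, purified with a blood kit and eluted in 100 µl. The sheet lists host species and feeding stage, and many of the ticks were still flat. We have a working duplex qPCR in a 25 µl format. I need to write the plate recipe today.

My instinct is to load 10 µl to catch light infections. But ticks taken off hosts can yield inhibitory extracts despite the blood kit, and I cannot exempt the flat ones. Attachment seems to matter more than visible blood, for reasons nobody has pinned down.

Would I notice? Probably not. An affected reaction tends to fail outright while its neighbours give normal Cq values, so it looks exactly like an uninfected tick. One target can also fail while the other amplifies. My prevalence would come out low with no warning on the plate.

So I will plan on 2 µl of undiluted extract per 25 µl reaction, in duplicate, for every tick. Reports from different labs are mixed, so I need to check that volume with our own kit and assay.

1. I will pick 40–50 extracts that test negative, covering every host species and feeding stage. Unfed colony ticks would be convenient, but they can pass when these would not.
2. I will add both targets to the master mix at 10,000 copies each per reaction.
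3. I will run each extract at 2, 5 and 10 µl beside a spike-only control.
4. I will count missing curves separately for each target and volume, and look over the Cq values too. The count is what matters most.
5. I will accept only a volume with no failures, going below 2 µl if needed. By the 3/n rule, none in 50 puts the upper 95% limit near 6%.
6. Before calculating prevalence, I will repeat at the accepted volume any negative obtained with more template. I cannot just adjust by the failure rate, because choosing negatives enriches for inhibited extracts.

What do I lose? With N copies in eluate volume V and total tested volume v, detection is at best 1 − exp(−Nv/V). For 100 copies in 100 µl, my duplicates give 98%. If lighter infections matter, I will add wells.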